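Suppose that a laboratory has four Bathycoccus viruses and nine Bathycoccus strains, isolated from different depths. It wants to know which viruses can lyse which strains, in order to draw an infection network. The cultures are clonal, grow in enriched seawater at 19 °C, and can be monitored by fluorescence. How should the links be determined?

A network treats an undetected interaction as an absent one. If detection varies with the test, any single test risks drawing too few links. Here, missing links could suggest a separation by depth that does not exist.

The warning comes from a relative, Ostreococcus, in which strains unlysed in liquid may clear in soft agarose, with occasional reversals. The mechanism is unknown, so for Bathycoccus this is only a suspicion, to be settled by comparing formats across the panel.

After checking that the strains grow in 0.15% agarose, the laboratory should test all 36 pairs on lawns and in liquid, matching lysates, starters, light and temperature. Seven days for spots and fifteen for liquid are reasonable starting points. A strain that cannot form a lawn receives several doses in liquid, and its conclusions are confined to that format. Each link is then labelled as plate, liquid or both.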